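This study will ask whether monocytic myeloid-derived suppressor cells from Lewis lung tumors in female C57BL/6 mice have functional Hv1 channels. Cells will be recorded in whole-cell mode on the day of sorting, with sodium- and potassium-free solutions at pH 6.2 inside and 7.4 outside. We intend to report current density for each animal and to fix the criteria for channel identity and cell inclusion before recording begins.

No cell will be excluded solely for lacking a measurable tail reversal. Hv1 currents in this population are often below 100 pA and may not yield usable tails, so that requirement could discard cells with real currents.

Amplitude will come from two-second ramps spanning −60 to +150 mV, delivered every 10–15 seconds. A line fitted between −60 and −30 mV will be subtracted from each sweep individually. Two or three corrected readings near +145 mV will be averaged and divided by capacitance.

Identification will require both pH-dependent gating and inhibition. Current must decline reversibly through bath pH 6.4, 6.2 and 5.7, with step thresholds rising from about −15 mV by roughly 40 mV per unit. ClGBI at 200 µM, given last, should block around three quarters.

An initial few cells will receive short and 500 ms prepulses, with and without ClGBI. If they show clear, inhibitor-sensitive tails whose reversal follows external pH, we will also analyze reversal. Otherwise, we will assign Hv1 identity from gating and block and declare selectivity unmeasured.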